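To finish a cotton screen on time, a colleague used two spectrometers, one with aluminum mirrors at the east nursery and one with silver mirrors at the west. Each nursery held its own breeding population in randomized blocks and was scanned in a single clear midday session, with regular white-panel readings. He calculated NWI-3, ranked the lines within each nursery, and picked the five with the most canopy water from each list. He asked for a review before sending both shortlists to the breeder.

The approach is sound, and the shortlists need no instrument correction.

Mirror coatings matter when a value from one spectrometer is set against a value from another. Different optics can separate their 970 nm indices even with good panel technique. Had he been asking which nursery was drier, or choosing ten winners from pooled raw values, he would have needed both units over the same canopies at the same time to bring them into agreement.

He ranked within each nursery, however. Every line competed only with lines read by the same instrument in the same session. Adding an offset to all the west values would leave their order untouched, as would rescaling them with a positive slope. No difference between instruments enters either decision.

He can finish in the normal way:

1. Keep the nurseries in separate analyses, and remove any scans that were saturated or that missed the row.
2. Confirm that the spreadsheet uses (R970 − R880)/(R970 + R880), and reduce repeated scans to a single figure for each plot, because plots are the replicates.
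3. Fit line and block effects for each nursery, so that a damp corner of the field does not favor the lines growing there.
4. Sort the adjusted line means with the most negative first, since those indicate the most canopy water, and take the top five.
5. Give the standard error of a difference between lines, so that the breeder can see whether fifth and sixth place are effectively tied.
6. Label each list with its nursery, date, and spectrometer, and describe it as a ranking within that population.

With those routine details in place, both lists can go to the breeder without any further fieldwork.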